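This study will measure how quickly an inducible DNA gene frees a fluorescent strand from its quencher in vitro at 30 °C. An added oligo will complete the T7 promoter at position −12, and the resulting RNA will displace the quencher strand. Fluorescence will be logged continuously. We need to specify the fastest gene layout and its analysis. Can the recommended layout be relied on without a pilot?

We will keep the non-template strand continuous and complete the template strand with the oligo. Preserving the template instead slows transcription and roughly doubles response time. That strand choice can be relied on for T7 at this position and temperature. Absolute times and the exact ratio for our transcript need a pilot. We will therefore run both nicks, an intact promoter and activator-free controls with one enzyme batch, comparing onset delays and half-times, because saturated endpoints conceal speed. The template-nicked gene will be our primary construct.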